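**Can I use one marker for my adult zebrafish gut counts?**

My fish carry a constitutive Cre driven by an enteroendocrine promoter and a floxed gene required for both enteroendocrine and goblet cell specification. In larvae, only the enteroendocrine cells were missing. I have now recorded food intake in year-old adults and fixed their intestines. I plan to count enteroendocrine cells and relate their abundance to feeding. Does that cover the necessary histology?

**Best answer**

Count goblet cells too. They require the deleted gene, and your larval check cannot establish what a year of Cre activity has done.

The reason for caution comes from mice. Deleting Atoh1 with the Paneth driver Defa4-Cre gives a restricted phenotype early, but older animals can lose several secretory lineages in the small intestine while the colon remains intact. A model can therefore keep its regional boundaries while losing its cell type specificity. The evidence is limited, and it does not show that your fish will do the same.

Stain adult sections with your endocrine marker and a goblet stain such as Alcian blue. Count both per length of epithelium in anterior, middle, and posterior intestine, alongside siblings of the same age. Keep the regions separate, because a spared segment can hide loss elsewhere in an average.

If goblet cells are preserved, continue with your analysis. If they are reduced, describe the feeding result as accompanying broader secretory loss. An endocrine-specific claim would then need validated younger fish and an independent ablation method.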